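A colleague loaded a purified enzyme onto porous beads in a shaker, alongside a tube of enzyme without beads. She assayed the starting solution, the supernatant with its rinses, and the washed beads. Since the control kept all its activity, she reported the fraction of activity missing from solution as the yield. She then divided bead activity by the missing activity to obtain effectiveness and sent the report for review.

Both figures need protein measurements behind them. The control shows that the enzyme tolerates shaking alone, but shaking with beads can inactivate molecules that never attach. Her calculation treats those as bound and idle. When little binds, this can roughly double the yield and halve the effectiveness. Evidence for that size is narrow, so she must check her own system.

She should measure total protein in the starting solution (P₀) and in the supernatant plus rinses (P₁), using buffer shaken with beads as the blank. She should also look for precipitate, which would pass for bound protein.

Yield is then (P₀ − P₁)/P₀. Effectiveness is total bead activity divided by [(P₀ − P₁) × a₀], where a₀ is the starting activity per milligram. If activity per milligram in the recovered liquid has fallen below a₀ by more than replicate error, enzyme was inactivated in solution.

Her original yield can stay in the report if labeled apparent, but the conclusions should rest on the protein balance.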